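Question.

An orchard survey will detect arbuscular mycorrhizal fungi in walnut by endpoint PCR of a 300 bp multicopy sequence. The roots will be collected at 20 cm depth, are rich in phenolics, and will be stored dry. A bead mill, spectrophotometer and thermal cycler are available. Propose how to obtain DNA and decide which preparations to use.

Model answer.

The decision invites a fixed entry standard, and standards modelled on ordinary specimens exclude valid but peculiar ones. Requiring a minimum length for DNA carried along by mobile elements, for example, misses real segments that are very short. Here, an absorbance standard might exclude amplifiable extracts and leave colonised trees unrecorded.

Soil-kit DNA from coffee roots can amplify at A260/280 near 1.1 and A260/230 near 0.3, although CTAB DNA with marginally better ratios can fail. Walnut needs its own trial. Extract known colonised roots using a soil kit with inhibitor removal, dilute to a nominal 20 ng/µL, and amplify 2 µL in 25 µL. Judge each preparation by the expected band, with a clean no-template control.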